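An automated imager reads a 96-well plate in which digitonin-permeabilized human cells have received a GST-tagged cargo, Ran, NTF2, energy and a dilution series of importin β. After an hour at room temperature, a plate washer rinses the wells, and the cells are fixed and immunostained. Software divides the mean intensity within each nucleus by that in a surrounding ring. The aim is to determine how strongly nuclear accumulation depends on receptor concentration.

The ring lies over cytoplasmic remnants, which can hold cargo through rinsing. Let N be nuclear intensity, S the stuck cargo and C the remaining ring signal. The instrument reports

R = N/(C + S) = (N/C)/(1 + S/C).

When S equals C, the result is halved. Averaging more cells preserves this bias, and subtracting an empty well misses it because that well has no remnants. S must be reduced during the reaction.

We therefore need an additive that lowers S while preserving N. Triton X-100 at 0.01%, about 0.16 mM and below its critical micelle concentration, can do so. Dispense it in every well's transport mix. BSA at 1% is a slightly less effective fallback, and 0.1% cannot be presumed adequate.

The reduction in S has not been quantified, so reserve identically imaged wells for no blocker, 1% BSA and Triton. After the hour, confirm that nuclei exclude a cargo-sized dextran and a PARP antibody applied without further permeabilization. Wells given 0.25% Triton should stain. Use the condition with the dimmest rings that preserves exclusion and receptor- and energy-dependent import.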